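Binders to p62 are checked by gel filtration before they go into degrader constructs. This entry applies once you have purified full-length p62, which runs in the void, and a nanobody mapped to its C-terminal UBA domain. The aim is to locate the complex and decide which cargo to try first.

1. Run p62 alone and the assembly-defective PB1 mutant K7A/D69A to bracket the possible shift.
2. Add excess nanobody and collect everything, especially near the mutant's position. A UBA binder can break oligomers despite an intact PB1 domain, outweighing its added mass, so void fractions alone may miss the complex.
3. Confirm full-length p62 in later fractions on gels to exclude proteolysis and precipitation.
4. If oligomers break, try densely clustered cargo first, because the target must now cluster p62.

This behavior is known from one nanobody, so test each binder.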